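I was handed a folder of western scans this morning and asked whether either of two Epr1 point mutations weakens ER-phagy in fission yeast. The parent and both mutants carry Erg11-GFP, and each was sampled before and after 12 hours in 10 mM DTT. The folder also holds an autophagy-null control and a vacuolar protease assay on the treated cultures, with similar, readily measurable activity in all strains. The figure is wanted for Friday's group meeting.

I would distrust cleavage if I were ranking DTT against starvation, because DTT can suppress vacuolar digestion on just one side of that comparison. Here every strain received the same treatment, and their protease activities match. Unequal digestion therefore won't distort the comparison, and the blots will do.

I'll measure unsaturated, background-subtracted bands, calculate free GFP / (free GFP + intact fusion), and subtract each strain's starting value. After checking the null control, I'll compare each mutant with the parent across replicates. A reproducibly smaller increase means weaker ER-phagy under this treatment.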